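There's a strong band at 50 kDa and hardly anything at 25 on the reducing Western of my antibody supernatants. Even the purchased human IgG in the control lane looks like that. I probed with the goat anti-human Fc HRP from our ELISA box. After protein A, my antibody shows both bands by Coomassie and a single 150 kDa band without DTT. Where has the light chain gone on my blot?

Your light chain is almost certainly on the membrane, but your probe can't see it. Anti-Fc recognizes only the heavy chain, so once DTT separates the chains, you get just the 50 kDa band. The purchased IgG behaves the same way for the same reason, and both chains by Coomassie plus a single 150 kDa band without DTT show that your antibody is properly assembled. Nothing is wrong, and you can carry on with it.

If you want the light chain on a blot, use an anti-human kappa or anti-human lambda HRP conjugate to match your construct, starting around 1:5,000 or at the supplier's recommended dilution. You can wash, reblock and reprobe the same membrane without stripping, since the bands are well separated. Keep azide out of the buffers because it inhibits HRP. An anti-human IgG (H+L) conjugate will show both chains with one reagent, although the light chain is often fainter, so don't read the intensities as a chain ratio. If your control IgG is monoclonal, check that it has the same light chain type.

For routine expression checks, your anti-Fc is fine. If you do probe non-reduced supernatants for light chain, expect extra bands near 25 and 45 to 50 kDa. These are free light chain and its dimer, which are commonly secreted and are removed by protein A.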